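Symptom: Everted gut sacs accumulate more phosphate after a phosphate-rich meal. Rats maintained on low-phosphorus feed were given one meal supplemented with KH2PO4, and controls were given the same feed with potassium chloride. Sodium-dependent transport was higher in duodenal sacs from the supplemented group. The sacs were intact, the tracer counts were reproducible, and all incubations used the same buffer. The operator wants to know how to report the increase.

KH2PO4 is an acidic salt, so the meals differed in acidity despite equal potassium. A common incubation buffer cannot undo that exposure.

Remedy: Blend dibasic and monobasic phosphate, starting near a 60:40 molar ratio for pH 7.2. Adjust until blended and control feeds give equal slurry pH, and balance cations. Test control, original and blended meals together. Credit phosphate only if both supplements raise transport, and meanwhile report an effect of the KH2PO4 diet. Matching pH may remove the rise, but findings are sparse and inconsistent, so verify this in your sacs.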